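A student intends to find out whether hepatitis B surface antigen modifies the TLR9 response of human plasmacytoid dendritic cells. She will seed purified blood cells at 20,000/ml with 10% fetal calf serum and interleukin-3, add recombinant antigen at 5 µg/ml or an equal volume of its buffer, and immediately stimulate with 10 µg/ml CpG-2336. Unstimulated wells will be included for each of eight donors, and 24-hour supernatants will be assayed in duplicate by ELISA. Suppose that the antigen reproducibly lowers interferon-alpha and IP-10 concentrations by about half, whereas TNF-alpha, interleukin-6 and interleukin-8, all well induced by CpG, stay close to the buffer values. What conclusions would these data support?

Reading supernatant concentrations as cell function assumes that similar numbers of cells remain to do the secreting. Plasmacytoid dendritic cells are fragile, so I first ask whether the antigen simply kills some. It would need to remove about half the productive cells, and I would then expect TNF-alpha, interleukin-6 and interleukin-8 to fall too. All three are well induced by CpG and remain unchanged, and interleukin-3 supports survival in both arms. Late death, after the inflammatory cytokines had accumulated, or selective loss of interferon producers is conceivable, but either needs an extra assumption. General toxicity is a poor explanation.

Next I ask whether the antigen behaves like the simple soluble protein that a buffer control presumes. Surface antigen usually forms lipid-containing particles, and CpG-2336 is a class A oligonucleotide whose strong interferon induction depends on its assembly and endosomal handling. Could the particles capture it? Wholesale removal should also reduce the other cytokines, and there is twice as much CpG as antigen by mass, with no obvious strongly cationic partner to bind it. A subtler change in trafficking remains possible, but that would be one mechanism for the selective effect.

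Finally, I would not count the two reduced products as independent evidence. IP-10 is strongly induced by type I interferon, so its fall may simply follow that of interferon-alpha. It does provide reassurance that the antigen is not merely interfering with the interferon ELISA.

I think the data support selective inhibition by this surface antigen preparation of the interferon arm of the TLR9 response, by about half at 5 µg/ml, with the inflammatory cytokine response largely preserved. That fits reduced IRF7-dependent output with spared NF-kappa-B-dependent output. It does not identify a receptor or molecular target, or show that the same happens during infection.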